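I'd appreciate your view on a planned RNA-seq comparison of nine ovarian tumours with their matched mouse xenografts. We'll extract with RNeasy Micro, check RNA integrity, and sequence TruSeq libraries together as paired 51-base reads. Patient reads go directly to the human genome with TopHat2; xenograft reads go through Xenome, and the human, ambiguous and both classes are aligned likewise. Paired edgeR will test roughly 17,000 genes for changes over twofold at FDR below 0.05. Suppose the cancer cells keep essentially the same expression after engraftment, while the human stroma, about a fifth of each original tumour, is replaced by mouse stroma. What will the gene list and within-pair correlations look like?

Only the xenografts pass through Xenome, so I would first ask whether filtering could remove enough human reads to distort their profiles. Most 51-base reads contain differences that distinguish the species, and those from highly conserved sequence mostly enter the ambiguous or both classes, which you keep. A few genes may lose human reads or gain mouse ones, but too few to reshape a 17,000-gene comparison.

The main change comes from the stroma. Its transcripts are counted in the patient samples, whereas those of its mouse replacement are largely removed. Genes expressed mainly in stroma will therefore fall far more than twofold. If stroma supplies a fifth of the RNA, cancer-specific genes rise only about 1.25-fold, which is below your cutoff and is partly absorbed by normalisation.

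Expect high within-pair correlations, roughly 0.9 on log expression, and a lopsided list of probably several hundred genes or more, nearly all lower in xenografts. It will be dominated by fibroblast, matrix, endothelial and immune genes such as DCN, COL1A1, PECAM1 and PTPRC.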